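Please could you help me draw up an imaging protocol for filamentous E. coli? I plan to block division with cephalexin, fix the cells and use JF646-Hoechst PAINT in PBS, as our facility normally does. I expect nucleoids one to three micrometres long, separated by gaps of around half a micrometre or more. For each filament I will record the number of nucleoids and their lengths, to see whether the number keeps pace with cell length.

A PAINT image builds up as probe molecules bind briefly to DNA and each flash is fitted to a position. The photons in a flash set how precisely it is placed, and the accumulated positions trace out the nucleoid.

When fine structure is the goal, PBS gives away useful precision. Rhodamine–Hoechst probes in fixed, permeabilised E. coli are brighter in Tris with cysteamine, which removes up to a third of the localisation uncertainty, though less with your JF646 conjugate. That amounts to a few nanometres. Your objects are micrometres long and hundreds of nanometres apart, so it cannot change a count or meaningfully alter a length. PBS is fine.

1. Fix treated and untreated cultures in the same way. Permeabilise them in 0.5% Triton X-100 for 45–60 minutes, then wash with PBS.

2. Attach the cells sparsely to the coverslip so that filaments lie flat and do not cross.

3. Add 400 pM probe in PBS, and work up towards 800 pM as needed, stopping while single spots are still separate.

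4. Take a transmitted-light image for cell length, choosing filaments that fit entirely within the field.

5. Collect 10,000–15,000 frames at 20–30 ms each, with highly inclined illumination at 1–5 kW/cm².

6. Localise the events, correct drift and merge consecutive localisations. Render every image at the same pixel size.

7. Trace each filament's midline and plot localisation density along it. Apply one threshold rule and one minimum gap to all cells, and inspect some overlays to make sure that sparse labelling has not split a nucleoid.

8. Count the segments, measure their lengths along the midline and plot nucleoid number against cell length, keeping independent cultures identifiable.

Spend your effort on consistent segmentation and enough filaments, and go ahead with the facility's usual PBS protocol.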